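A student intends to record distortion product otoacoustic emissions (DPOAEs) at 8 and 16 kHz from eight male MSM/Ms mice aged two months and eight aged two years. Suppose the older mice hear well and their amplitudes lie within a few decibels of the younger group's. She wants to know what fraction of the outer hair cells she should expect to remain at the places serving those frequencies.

A hasty answer of "nearly all" could greatly overestimate survival. In old males of this strain, amplitudes at these frequencies can look almost youthful with only about a quarter to a half of the local outer hair cells remaining. The cause is unknown, and the gap may differ at her stimulus levels.

Consider how the reading arises. The microphone receives one signal, summed from activity along a stretch of cochlea. A sum does not specify its individual contributions, so the amplitude cannot be solved for the number of cells at one place.

Survival is instead the number present divided by the starting number, and both must come from tissue. She should fix the recorded cochleae, label them with anti-myosin VI and phalloidin, and count outer hair cells over 100 μm at 1.0 and 2.0 mm from the apex, nominally 8 and 16 kHz. Her young mice supply the starting number:

Percent survival = 100 × old count / mean young count at the same place.

She should be prepared for extensive loss and take the fraction from those counts.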